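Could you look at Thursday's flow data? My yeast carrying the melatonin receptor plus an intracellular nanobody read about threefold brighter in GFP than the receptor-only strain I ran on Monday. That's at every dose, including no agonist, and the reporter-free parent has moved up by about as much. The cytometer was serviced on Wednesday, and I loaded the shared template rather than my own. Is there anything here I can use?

The threefold rise is almost certainly an instrument effect, since your reporter-free parent moved with everything else. Most likely the shared template has a higher voltage or gain on the GFP detector, though realignment during the service could also contribute. You can probably still use the EC50 and fold induction within each day, but the raw brightness says nothing about the nanobody.

1. Compare the metadata in Monday's and Thursday's FCS files for detector voltage, threshold and compensation, and check that you exported area or height consistently. Different gates could also favor larger, brighter cells, so regate both days on comparable singlets. If everything matches, ask the facility for its bead QC from before and after the service.

2. Check that Thursday's top doses aren't piled against the upper limit, and that Monday's parent sits above the noise. Saturation flattens the curve and lowers the apparent EC50, and you can't correct it afterward.

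3. For each day, subtract the parent's median from each sample's median, then divide by that day's parent median. This should largely cancel a change in gain, although autofluorescence is a rough standard. If you ran the same calibration beads on both days, use those instead.

4. Fit the curves and compare EC50, basal signal and fold induction. From your description, I'd expect them to roughly overlay, meaning no large nanobody effect. Treat any small difference as provisional, because strain and day are confounded.

For a result you can show, run the parent, receptor-only and nanobody strains together, using three independent cultures of each and one agonist dilution series. Include an irrelevant nanobody if you have one. Start from your own template, check that the parent and brightest sample are both on scale, and collect at least 10,000 singlets per sample. A tube of rainbow beads in each session will let you compare across days, even after the next service.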